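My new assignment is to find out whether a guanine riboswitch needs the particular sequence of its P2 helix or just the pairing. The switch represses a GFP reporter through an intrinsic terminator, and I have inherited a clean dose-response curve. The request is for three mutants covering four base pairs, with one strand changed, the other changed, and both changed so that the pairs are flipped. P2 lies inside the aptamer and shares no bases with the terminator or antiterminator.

Four flipped pairs in a transcriptional switch make me stop and check the map. If they were in the terminator stem, particularly next to its loop, I couldn't assume that restoring complementarity would restore function. I would have to introduce them gradually and measure each resulting terminator free of the aptamer.

Here they belong to P2, which overlaps neither of the competing downstream structures. Every construct will carry the same native terminator. Stripping off the aptamer would discard the very bases I changed and give me identical reporters. The usual disruption and rescue experiment suits this question, so I'll order the three mutants as requested.

First, I'll check that each single-strand change really creates mismatches, watching for wobble pairs, and that I leave the loop and the ligand-binding junction alone. I'll also run a folding prediction to catch any obvious new pairing.

Next, I'll put the variants into the existing reporter backbone and sequence them. I'll grow independent colonies of each alongside wild type and cells without GFP, using the same guanine concentrations as the inherited curve and equal solvent throughout.

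Then I'll normalize fluorescence to culture density, remove the background, and compare the unrepressed level, the repressed level and the midpoint of each curve.

If both mismatched versions respond poorly and the double mutant recovers, I'll conclude that pairing is what chiefly matters at these positions. If the double mutant fails to recover, base identity or an altered aptamer fold may matter, and I can examine individual positions afterward. If all three behave like wild type, those four pairs aren't required under these growth conditions.

That makes three new plasmids and a standard titration, and I can send the primer order this afternoon.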